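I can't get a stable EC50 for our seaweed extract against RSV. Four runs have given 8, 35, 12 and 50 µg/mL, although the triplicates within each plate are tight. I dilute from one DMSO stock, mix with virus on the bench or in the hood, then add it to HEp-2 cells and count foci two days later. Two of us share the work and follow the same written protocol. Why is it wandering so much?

My best bet is that the time and temperature of the extract and virus incubation vary between runs. Seaweed actives often act on the virion or block attachment, so contact time matters, and RSV also loses infectivity while it stands. Tight triplicates point to something that affects the whole plate. These are the causes I'd consider, in order.

1. The mixing step differs between people or locations. Fix it at, say, 60 minutes at 37 °C, always set up in the hood and timed from virus addition. Keep the lighting low and consistent too, because chlorophyll breakdown products can inactivate enveloped viruses in light, and bench and hood lighting differ.
2. The virus input varies. Thaw a fresh aliquot from one lot quickly, keep it on ice and aim for 50 to 150 foci per control well.
3. The stock isn't uniform. Seaweed salts and polysaccharides dissolve poorly in DMSO, so warm it, vortex it and spin it to check for a pellet. Make single-use aliquots, and try an aqueous stock if much remains undissolved.
4. The cells or medium differ. Standardise seeding density, passage range and serum content during infection, and agree whether the inoculum is washed off.

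Start by listing the four runs against operator, location, date and control focus count. Your values could be two pairs, 8 and 12 versus 35 and 50, so see whether anything splits the same way, although four runs can only give a hint.

Then both run a plate on the same day with shared cells, virus and dilutions, watching each other for unwritten differences. Compare 10 and 60 minute incubations, each lit and wrapped in foil, with separate virus controls for every condition. If everything agrees, repeat with independently prepared dilutions.

From now on, include a heparin curve on each plate. If it wanders too, look at the virus and cells, and if it holds, look at the extract. Agreement within two- to threefold is a realistic goal.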